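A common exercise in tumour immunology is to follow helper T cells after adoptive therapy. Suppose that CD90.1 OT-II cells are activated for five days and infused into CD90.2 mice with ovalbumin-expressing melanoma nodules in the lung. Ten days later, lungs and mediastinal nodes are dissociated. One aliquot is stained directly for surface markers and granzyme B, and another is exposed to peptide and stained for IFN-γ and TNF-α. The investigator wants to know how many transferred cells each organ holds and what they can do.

Identify the transferred cells by CD90.1 before looking at CD4. Activated donors in antigen-bearing tissue can yield a large CD4-negative population within a week. These cells tend to hold more granzyme and kill better, but less often make both cytokines. The customary CD4 gate therefore undercounts donors, understates cytotoxicity and overstates polyfunctionality. Widening it to take in dim events still leaves out the negative cells.

1. Record CD4 purity at infusion, and prepare tissues without CD4 enrichment.
2. Select live singlets and then CD90.1-positive events, placing the boundary with tumour-bearing mice that received no cells.
3. Divide donors by CD4, taking the proportions from the unstimulated aliquot because peptide can itself lower CD4.
4. Verify that the negative subset carries TCRβ and lacks CD8, B-cell, NK, myeloid and erythroid markers.
5. Report number, granzyme and cytokines for all donors, followed by each subset.

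If a third of donors lack CD4, the true count is 1.5 times the CD4-gated count. The evidence rests on one receptor specificity, so measure this fraction in each organ at every harvest.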